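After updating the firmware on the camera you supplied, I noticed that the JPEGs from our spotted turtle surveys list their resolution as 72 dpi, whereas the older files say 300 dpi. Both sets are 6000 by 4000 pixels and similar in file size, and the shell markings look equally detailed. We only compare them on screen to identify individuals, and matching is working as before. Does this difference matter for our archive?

No, it makes no difference to your archive. The dpi value is just a metadata tag suggesting a print size. Both sets contain the same 6000 by 4000 pixels, which are what your screen and matching software use.

Keep the old and new files together as they are. If a newer photo appears oversized when placed in a report, simply resize it on the page.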